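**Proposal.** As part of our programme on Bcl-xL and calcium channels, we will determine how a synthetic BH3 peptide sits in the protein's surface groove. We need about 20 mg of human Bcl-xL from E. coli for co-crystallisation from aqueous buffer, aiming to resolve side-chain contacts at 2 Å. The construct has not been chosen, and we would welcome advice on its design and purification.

**Review.** The convenient choice is to delete the membrane anchor, which takes the protein out of its natural setting. That causes false negatives when the measured function depends on the setting. Anchorless Bcl-xL, for example, folds well but fails to inhibit IP3R1, although purified anchorless Bcl-2 succeeds. Channel work consequently calls for full-length protein with a confirmed tail and proven activity on membranes.

This aim, however, is the structure of a soluble complex. The groove lies within the soluble domain and binds BH3 peptides without any membrane, so the standard truncation is appropriate.

Use an established anchorless crystallisation construct with a cleavable His tag. Purify it by nickel affinity, remove the tag, and finish with gel filtration. Then add a modest excess of peptide and set up the screens.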